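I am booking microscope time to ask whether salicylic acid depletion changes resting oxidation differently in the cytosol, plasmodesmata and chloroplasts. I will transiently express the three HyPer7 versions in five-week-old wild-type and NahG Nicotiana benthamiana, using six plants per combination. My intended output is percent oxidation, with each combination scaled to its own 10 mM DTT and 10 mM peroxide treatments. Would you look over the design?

The change that matters most is to drop the per-group percentages. DTT increases the ratio in NahG cytosol and plasmodesmata, even though both look close to normal at rest. Treating those readings as minima would understate NahG oxidation and could produce exactly the compartment-specific pattern you are looking for.

Add a water infiltration to all six combinations. On matched leaves, record F488/F405 three minutes after water or 10 mM DTT. This shows where DTT lowers the ratio, including in chloroplasts, whose behaviour you should not infer from the other compartments.

Keep acquisition settings fixed between genotypes within each compartment, and average the measurements within each plant. Then divide each plant's mock ratio by the wild-type mock mean for that compartment.

Do not borrow the wild-type peroxide value as a shared maximum, because NahG responds more strongly in the cytosol and much more weakly in chloroplasts. Show the peroxide responses separately, and make your main figure three panels comparing NahG with wild type on the wild-type mock scale.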